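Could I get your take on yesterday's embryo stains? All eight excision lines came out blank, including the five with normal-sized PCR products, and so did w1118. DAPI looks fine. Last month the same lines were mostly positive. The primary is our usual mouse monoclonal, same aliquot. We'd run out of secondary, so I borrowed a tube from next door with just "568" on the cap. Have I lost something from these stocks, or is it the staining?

It's almost certainly the staining, and the borrowed secondary is the main suspect. Your w1118 control went blank too, and nine stocks would not all lose the protein in a month. "568" only identifies the dye, so the tube could easily be anti-rabbit or another species that won't recognise your mouse monoclonal. Ask next door what it is. Even an anti-mouse can fail if it is specific for the wrong isotype, or if it was already diluted and you diluted it again.

Repeat with a known anti-mouse IgG (H+L), typically at 1:500 for two hours at room temperature, assuming your monoclonal is an IgG. If you have any of yesterday's embryos unmounted, or can recover them from a glycerol-based mount, wash them well in PBT and add the correct secondary directly. The primary is probably still bound, so you may rescue the experiment. Choosing a different colour, such as 488, avoids any background from the borrowed tube.

If the tube turns out to be a suitable anti-mouse, look at an old positive slide in that channel to check the filter or laser settings, since good DAPI says nothing about the red channel. After that, suspect the primary aliquot or the fixation. Stain a small batch of freshly fixed w1118 with your current aliquot, a fresh aliquot and a reliable mouse control such as BP102 or 22C10 on late embryos, all with a proven secondary. If only the current aliquot fails, replace it. If everything fails, remake the fixative and buffers.

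Don't score or discard any lines on yesterday's result. Once w1118 stains properly, rerun all eight alongside it, paying particular attention to any that were negative last month, as those are your candidate protein nulls.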